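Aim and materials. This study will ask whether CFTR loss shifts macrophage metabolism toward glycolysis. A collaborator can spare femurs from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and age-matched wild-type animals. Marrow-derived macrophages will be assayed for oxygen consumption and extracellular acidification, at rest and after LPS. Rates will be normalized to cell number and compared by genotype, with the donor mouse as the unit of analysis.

Base the CFTR-loss comparison on a small pilot with donors lacking the rescue transgene, and analyze the gifted cultures as CFTR-expressing. Macrophages grown from this strain's marrow make human CFTR RNA and CFTR protein even though the promoter is considered intestinal. Normal flux in them could not show that metabolism is independent of CFTR.

We will reserve differentiated cells from both genotypes for RT-PCR, using DNase-treated RNA and primers matching both human and mouse CFTR. Products will be sequenced. Human sequence in knockout cells will count as expression only when the control without reverse transcriptase is negative, since transgene DNA could also amplify. For the pilot, we will seek Cftr-null, F508del or G551D animals verified as having no gut correction, allowing for early intestinal deaths among nulls.

Is changing donors certain to work? It reliably removes human CFTR as a confound. Whether it uncovers a metabolic difference is what the pilot must find out. We will report the spare femurs separately and reserve conclusions about CFTR loss for the transgene-free cells.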